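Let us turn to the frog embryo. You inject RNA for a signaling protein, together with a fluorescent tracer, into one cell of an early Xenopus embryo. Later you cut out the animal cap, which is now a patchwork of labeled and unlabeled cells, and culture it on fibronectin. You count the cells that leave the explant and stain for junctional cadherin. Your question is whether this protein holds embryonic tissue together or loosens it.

Most of you would compare the two kinds of patch. But imagine that the labeled cells loosen their neighbors while mostly staying put themselves. You would see unlabeled cells crawling away and conclude that the protein strengthens adhesion, when injecting it actually made the tissue fall apart.

So your baseline has to come from other embryos. Inject siblings with tracer and control RNA, and cut caps of the same size with a similar labeled share. In each group, divide departed cells by cells counted. Now take experimental minus control for the entire explant. That tells you which way the tissue moved. Do it again for labeled cells only, and again for unlabeled cells only. Those tell you who moved. Treat cadherin likewise, edge against edge and interior against interior, without touching the microscope settings, and repeat with independent clutches.

We cannot assume that this particular protein acts on neighbors, and an apparently unlabeled cell might contain a little RNA. To find out, combine distinctly marked, uninjected cells with each kind of injected tissue and follow the marked cells.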